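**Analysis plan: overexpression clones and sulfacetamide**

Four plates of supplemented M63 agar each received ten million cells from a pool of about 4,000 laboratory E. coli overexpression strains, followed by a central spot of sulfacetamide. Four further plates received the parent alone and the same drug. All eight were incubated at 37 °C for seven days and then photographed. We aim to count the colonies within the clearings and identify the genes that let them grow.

**Endpoint.** Sulfonamide screens give false negatives when read at around 48 hours, because resistant cells under the drug can lag days behind the lawn. These plates have had the full week, as have their controls. We will therefore score the existing photographs as planned, with no further incubation.

**Counts.** Colonies inside each library zone will be compared with those on the parent-only plates, which show the background from spontaneous mutation and fading inhibition.

**Gene calls.** Up to about 48 colonies per plate will be identified by sequencing. A gene will be listed when at least two separate colonies carry it.

**Confirmation.** Each candidate will be mixed 1:500 with the parent and assayed under identical conditions, including incubation time. Four colonies from within the zone will be tested, and three or four matches will count as strong confirmation.

**Reporting.** If the zones are empty, we will state that no resistance was detected under these conditions. We will note that very small effects can escape this assay.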